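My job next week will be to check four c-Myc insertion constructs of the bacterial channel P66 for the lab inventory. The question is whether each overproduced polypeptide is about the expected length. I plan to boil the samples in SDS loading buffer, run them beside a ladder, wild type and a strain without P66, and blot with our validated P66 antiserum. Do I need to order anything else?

I'll start with whether one antibody is enough. It can fall short on Blue Native blots, where assemblies stay intact. There, the antiserum misses the full-size complex of one overproduced, tagged P66 mutant, and anti-c-Myc misses the C-terminally tagged protein. If I had to judge assembly from an absent native band, I would want both.

My samples, though, will be boiled in SDS. I am taking the complexes apart on purpose and asking where the monomer runs. Both antibodies detect the tagged P66 mutants on denaturing blots. They can disagree about relative amounts, but the inventory asks about length, which I read from band position.

So the usual blot answers the question. I'll identify the P66 band by its absence from the negative strain, estimate its size against the ladder, and compare it with wild type. A single c-Myc tag adds only a little over a kilodalton, so I expect any shift to be slight.

I have nothing to order. I'll use the antiserum alone and enter the four apparent monomer sizes.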